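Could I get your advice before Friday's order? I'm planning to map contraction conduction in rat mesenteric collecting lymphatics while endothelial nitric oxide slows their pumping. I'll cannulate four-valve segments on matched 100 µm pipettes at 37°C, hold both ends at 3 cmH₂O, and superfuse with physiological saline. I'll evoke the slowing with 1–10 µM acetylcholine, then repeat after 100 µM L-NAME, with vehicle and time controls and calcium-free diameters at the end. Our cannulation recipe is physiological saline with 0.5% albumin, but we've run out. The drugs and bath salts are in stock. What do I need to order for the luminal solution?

The only missing ingredient is albumin, so the choice turns on what it does inside your vessel and whether anything else is needed there. Equal end pressures remove imposed flow, but a four-valve segment still pumps, drawing solution from the inlet pipette across the endothelium. Whatever you load will therefore bathe the cells you rely on for nitric oxide throughout the experiment. Albumin supports their glycocalyx and barrier and reduces sticking to glass. Vessels can contract without it, but omitting it would change your established preparation for very little saving.

Albumin can react with nitric oxide products and bind drugs, which might seem a reason to leave it out here. However, nitric oxide has only a very short distance to travel outward from endothelium to muscle, and albumin at 0.5% is a weak sink compared with haemoglobin. Acetylcholine and L-NAME are water-soluble and arrive continuously from the bath, so luminal binding should hardly affect their doses. You also need no luminal arginine supplement for an acute experiment, since the endothelium has its own supply.

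What comes along with the albumin matters somewhat more. Endotoxin can depress lymphatic pumping and induce nitric oxide synthase over several hours, which would blur your comparison before and after L-NAME. Your time controls would expose that drift, but choosing a clean grade largely avoids it.

Finally, nothing in the mapping calls for a luminal tracer, because conduction can be read from the timing of wall movement along the segment. The upper acetylcholine doses could stop contractions altogether and leave no waves to map, but your concentration range lets you work at a dose that only slows them, and this does not affect the order.

Order low-endotoxin bovine serum albumin, or your previous product if it meets that description, and make your usual recipe at 0.5 g per 100 mL. Five grams makes a litre. I am quite confident that it is the only purchase the luminal solution needs.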